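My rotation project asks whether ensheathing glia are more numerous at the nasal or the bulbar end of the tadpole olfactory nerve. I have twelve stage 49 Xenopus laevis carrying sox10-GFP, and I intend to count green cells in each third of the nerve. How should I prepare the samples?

Stain for vimentin and count from that channel. Here, sox10-GFP labels just a few round, mainly surface cells of unknown identity, and anti-GFP will not uncover a sheath. Vimentin shows around 300 fusiform, putative ensheathing cells per nerve.

After a one-hour fixation, incubate 300 µm horizontal slices in anti-vimentin (1:250, two nights, 4°C). Add secondary antibody and a nuclear stain. In each third, count bipolar cells at all depths, confirming in cross-section that their processes wrap axon bundles.

Findings differ between labs, so compare both labels in a few nerves first.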